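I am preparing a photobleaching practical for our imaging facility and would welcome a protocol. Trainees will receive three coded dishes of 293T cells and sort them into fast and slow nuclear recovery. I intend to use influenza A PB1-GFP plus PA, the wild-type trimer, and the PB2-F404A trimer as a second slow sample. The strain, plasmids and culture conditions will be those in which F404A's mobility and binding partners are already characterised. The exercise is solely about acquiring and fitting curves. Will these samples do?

Yes, those three samples suit the exercise.

Trouble with PB2 mutants comes when a change in movement is credited to cap binding. F363A can make normal trimers in 293T cells while shedding most of its association with RNA polymerase II, which confounds that interpretation. You are using F404A in the very setting where it assembles, associates with Pol II and moves like wild type. Whether it truly fails to bind caps would matter for a mechanistic claim, but your trainees are making none. You can go straight to imaging.

1. Seed 293T cells in glass-bottomed dishes. Transfect one set with PB1-GFP and PA, another with those plus wild-type PB2, and a third with those plus PB2-F404A. Balance total DNA with empty vector.
2. Leave out nucleoprotein and viral RNA, because the expected mutant mobility applies in their absence.
3. Code the dishes and image them 24 h after transfection, holding temperature and optical settings constant.
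4. In each nucleus, record five images, bleach 1.4 µm², and record 70 more at 0.39 s intervals.
5. Subtract background, correct for fading during acquisition, and normalise to the pre-bleach signal. Have everyone use the same fitting model.
6. Pool the class's work to reach about 30 cells per condition across three transfections.
7. Reveal the codes and compare apparent diffusion coefficients. Expect roughly 0.9 µm²/s for the dimer and roughly 0.1 µm²/s for both trimers.

If a cell from a trimer dish recovers unexpectedly quickly, remind the trainee that GFP marks only PB1, so the curve cannot show whether that cell also received PB2. Plotting individual cells makes such cases easy to discuss.

Prepare the dishes as you proposed, and enter F404A as slow on the answer sheet.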